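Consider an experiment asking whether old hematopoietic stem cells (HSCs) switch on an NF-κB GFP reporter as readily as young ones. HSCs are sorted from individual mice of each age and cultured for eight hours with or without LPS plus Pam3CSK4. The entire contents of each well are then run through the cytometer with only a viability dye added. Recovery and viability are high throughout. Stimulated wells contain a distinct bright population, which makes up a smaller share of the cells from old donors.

Comparing GFP+ percentages is the appropriate analysis here.

That comparison can mislead when it is used to estimate basal signaling in HSCs gated from fresh marrow. Weak chronic activity may produce too little GFP to detect, and strongly activated old cells may differentiate out of the HSC gate before they are counted. The percentage can then fall while signaling rises. Although these explanations remain unproven, such work calls for endogenous readouts and tests of reporter inducibility and cell fate.

In the present experiment, the population was defined before stimulation, and no surface marker gate was applied afterward. A responding cell is counted even if it begins to differentiate. The question also concerns a strong induced signal that is easy to detect. The analysis therefore follows the ordinary steps.

1. Gate live single cells, using the same criteria at both ages.
2. Set the GFP boundary with similarly cultured cells lacking the reporter. Match their ages to the samples, since autofluorescence can change with age.
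3. Calculate the positive percentage in each well as 100 × GFP+ live cells / all live cells.
4. Average replicate wells, then subtract each mouse's unstimulated percentage from its stimulated percentage. This gives the induced response in percentage points.
5. Plot one response per mouse, keeping the unstimulated values alongside so that any difference in baseline is visible.
6. Compare the ages with a suitable two-sample test, such as Welch's t test, and report the difference with its confidence interval. The mouse is the replicate, because wells from one donor are not independent.

If the comparison supports a smaller response in old donors, conclude that fewer old HSCs turn on the reporter within eight hours of this stimulus. No fate assay is needed to support that statement.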